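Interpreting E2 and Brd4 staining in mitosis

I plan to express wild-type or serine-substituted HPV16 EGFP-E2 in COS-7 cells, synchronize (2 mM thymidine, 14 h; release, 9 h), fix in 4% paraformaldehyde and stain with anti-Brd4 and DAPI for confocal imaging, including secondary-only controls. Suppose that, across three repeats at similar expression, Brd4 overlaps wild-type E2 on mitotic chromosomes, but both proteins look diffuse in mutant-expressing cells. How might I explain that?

Your images show where each protein is enriched after fixation, so diffuse Brd4 need not mean that it never binds chromosomes. Brd4 exchanges rapidly on acetylated chromatin, and paraformaldehyde can under-represent such transient binding during mitosis. A partner that stabilises it can therefore turn a diffuse pattern into a chromosomal one. This limits a claim of complete detachment, but with identical fixation it still points to a real difference between your constructs.

Could EGFP itself move Brd4? Both constructs carry the same tag at similar levels, and EGFP has no appreciable affinity for Brd4 or chromatin. It would have to act differently in the two fusions to create your contrast, which is unlikely.

Bleed-through deserves a look, because it would make apparent Brd4 follow E2 in both cases. Your secondary-only controls settle that, provided they include E2-expressing cells imaged at the same settings.

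The likeliest explanation is that wild-type E2 binds Brd4 and stabilises the complex on mitotic chromosomes, while the substitution weakens that interaction or the complex's hold on chromatin. Brd4 then shows its ordinary, largely diffuse appearance under these conditions. Check untransfected mitotic cells on the same coverslips, which I would expect to resemble the mutant cells. Only if they show clear chromosomal Brd4 would you need to propose that the mutant displaces it. Co-immunoprecipitation would test for lost binding, and attributing the effect to phosphorylation of that serine would need separate evidence.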